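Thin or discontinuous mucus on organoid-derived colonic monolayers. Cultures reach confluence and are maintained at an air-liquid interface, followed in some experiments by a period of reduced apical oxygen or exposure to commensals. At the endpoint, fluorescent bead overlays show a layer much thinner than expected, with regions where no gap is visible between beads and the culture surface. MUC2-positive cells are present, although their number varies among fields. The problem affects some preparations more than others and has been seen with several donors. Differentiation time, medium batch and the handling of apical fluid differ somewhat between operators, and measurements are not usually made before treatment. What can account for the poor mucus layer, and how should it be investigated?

The likeliest explanation is that mucus is being removed or left poorly hydrated. Aspiration and washing strip it, while a dry surface compacts it. Standardise handling, keep outer wells filled with water, and leave the surface undisturbed for the final five days. Basal VIP at about 100 nM can help by driving fluid secretion.

Next is uneven goblet cell differentiation. Use one medium batch and fixed timing, starting with seven to ten days after airlift and Wnt withdrawal. Watch viability, which withdrawal can reduce. If goblet cells remain scarce, try 10 µM DAPT for 48 hours, accepting some loss of colonocytes.

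The assay can also mislead, because pipetting displaces mucus and beads penetrate a loose layer. Add 1 µm beads gently down the wall, fix the volume and settling time, and take confocal stacks at preset central and edge positions with cell and fluorescent lectin stains.

To separate these, have two operators culture one preparation with shared medium, comparing usual with minimal handling. Measure sister inserts before treatment, then after low oxygen, commensals or neither. Rescue by minimal handling implicates removal, few MUC2-positive cells implicate differentiation, and beads within lectin-positive material indicate penetrability. Loss only after treatment suggests epithelial stress or bacterial degradation, so check whole-membrane coverage and reduce the exposure. If bare patches appear under anoxia on Matrigel-coated 0.4 µm PET, try 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel, which can keep the sheet intact.

If beads remain ambiguous, fix unwashed inserts in methacarn and stain sections for MUC2, allowing for shrinkage.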